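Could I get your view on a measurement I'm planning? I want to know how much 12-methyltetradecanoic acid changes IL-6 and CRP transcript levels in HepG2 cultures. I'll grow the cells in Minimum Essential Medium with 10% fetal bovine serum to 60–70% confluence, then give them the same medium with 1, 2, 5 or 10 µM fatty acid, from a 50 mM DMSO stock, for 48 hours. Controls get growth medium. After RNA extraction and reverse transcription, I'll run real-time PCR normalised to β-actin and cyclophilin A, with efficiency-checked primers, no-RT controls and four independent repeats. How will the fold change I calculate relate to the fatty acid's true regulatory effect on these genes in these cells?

Let's start with what differs between our treated and control wells. Diluting a 50 mM stock to 1–10 µM gives 0.002–0.02% DMSO, which the controls lack. To mislead us, that trace would have to shift these transcripts appreciably against both reference genes. Even our top dose is five times below the commonly tolerated 0.1%, so a substantial effect is unlikely, although matching the DMSO costs almost nothing.

Next we can ask whether the dose lasts. A 2 mL well holds 2–20 nmol of added fatty acid against roughly 70 nmol of serum albumin, so most will be bound and the free concentration far below nominal. If the cells clear a few percent per hour, as a rough guess, half could be gone within a day. But albumin binding is how cells normally meet fatty acids, and incorporation into cellular lipids is part of the treatment. This would matter if we claimed a potency at constant exposure or a peak response, but it doesn't distort the measured response to one dose at 48 hours.

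Finally, we need enough template, because unstimulated HepG2 cells express little IL-6 or CRP. At about 100 copies per reaction, sampling noise is roughly 10%, whereas at five copies it approaches 45%. Our efficiency curves and no-RT controls should show whether the samples are in the usable range. If Cq values reach about 35 or wells drop out, we should add more cDNA before quoting a ratio.

So, with both transcripts in that range, we can expect the fold change to be a fair estimate of the true effect on transcript abundance, with no substantial built-in bias. We should report it as the response at 48 hours to the nominal dose in 10% serum, provided that the controls get their fresh medium at the same time.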